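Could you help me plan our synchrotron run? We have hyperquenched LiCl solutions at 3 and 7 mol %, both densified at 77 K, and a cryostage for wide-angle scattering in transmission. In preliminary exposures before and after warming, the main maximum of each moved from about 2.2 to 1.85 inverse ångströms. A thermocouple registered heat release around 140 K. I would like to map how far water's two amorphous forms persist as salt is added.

A map drawn from those exposures could count a merely relaxing glass as polyamorphic. Densified salty glass softens and expands at almost the temperature where water transforms, with a similar halo shift and a release of heat.

Use the beamtime to record patterns about every 2 K. Two halos coexisting during a jump support polyamorphism, while a steady slide over roughly 10 K favors relaxation. Even a synchrotron can mislead you, because salt nearly doubles the halo width and overlapping halos resemble drift.

The deciding work therefore needs a calorimeter. Pressure-anneal companion samples to expose their glass transitions, including water and a concentrated solution. Heat each at 30 K/min just beyond its first exotherm without crystallizing it, anneal for 30 minutes near 128 K, cool, and reheat.

Look above all for a separate first-scan transition around 120 K. Mark a composition as relaxing when that feature is missing, both scans share the concentrated solution's large step near 140 K, and scattering agrees. A large step on reheating alone is insufficient. Findings vary between groups, so confirm these signatures on your own controls.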